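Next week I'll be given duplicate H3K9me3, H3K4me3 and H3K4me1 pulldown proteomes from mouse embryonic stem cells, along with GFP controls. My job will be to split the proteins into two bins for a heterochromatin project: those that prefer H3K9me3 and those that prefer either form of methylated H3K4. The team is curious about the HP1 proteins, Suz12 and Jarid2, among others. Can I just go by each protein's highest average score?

A protein's scores show how much of it comes down with each mark, and a call from the highest one is only as informative as its lead over the relevant alternative. That causes trouble when the alternatives are promoters and enhancers. PRC2 members such as Suz12 and Jarid2 sit at promoters in these cells, yet H3K4me1 narrowly beats H3K4me3 for them.

Here, though, both of those marks feed the same bin. I could swap Suz12's two H3K4 values and its answer wouldn't move. My comparison is H3K9me3 against whichever H3K4 score is larger, so the usual rule does the job.

I'll take the mean emPAI of each pair of ChIPs and ask for a Mascot score of at least 50 in some mark ChIP. I'll keep proteins whose top mean reaches fivefold over each GFP control and threefold over another mark, leaving out cytoplasmic and cytoskeletal ones. Then H3K9me3 winners go in the first bin, and everything else goes in the second under the heading "prefers H3K4-methylated chromatin".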